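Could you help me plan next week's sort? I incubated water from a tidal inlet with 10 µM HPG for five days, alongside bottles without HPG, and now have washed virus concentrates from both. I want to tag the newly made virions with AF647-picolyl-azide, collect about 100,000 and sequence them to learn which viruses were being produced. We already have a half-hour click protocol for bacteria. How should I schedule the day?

Book an evening sort and allow six hours for the click. Virions sit near the cytometer's detection limit, so your bacterial protocol may leave them in the noise.

Bubble all solutions with argon. React both concentrates with just 0.1 µM dye, plus 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh sodium ascorbate, in nearly full, closed tubes in darkness at room temperature. This can brighten particles and lower background while leaving DNA fit for sequencing. Six hours is not a proven optimum, so compare 30-minute aliquots too.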